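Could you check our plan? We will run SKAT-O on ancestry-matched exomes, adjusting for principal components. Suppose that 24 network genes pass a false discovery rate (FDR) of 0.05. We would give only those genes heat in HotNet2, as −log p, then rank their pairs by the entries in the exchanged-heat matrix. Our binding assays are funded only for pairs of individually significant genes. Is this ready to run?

Most reviewers would ask about population structure, but your matching and adjustment address that.

What caught my eye was a fixed score that removes candidates before other evidence is consulted. Such rules lose real cases that look unconvincing, much as demanding a size shift after digestion misses prion protein that survives unshifted on steel. In an underpowered HotNet2 search, weak causal genes left cold are lost, so for discovery I would heat those at FDR < 0.5, or the top 20 if fewer passed.

You may be excluding causal genes too, but that matters only if they could change your ranking. The heat one gene sends another depends on its own starting heat and on diffusion through the fixed network. Heating extra genes would leave the entries for your eligible pairs unchanged. Keep FDR < 0.05 and run it as written.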